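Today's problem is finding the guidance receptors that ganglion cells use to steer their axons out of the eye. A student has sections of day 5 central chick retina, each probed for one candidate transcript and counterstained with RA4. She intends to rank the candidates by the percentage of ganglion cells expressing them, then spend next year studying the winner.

Her RA4 signal arises as precursors begin becoming neurons of any class, when they briefly make this antigen along with neurofilament-M. Even a labeled cell moving toward the vitreous may be amacrine or horizontal, so her winning receptor could belong to those cells. She should recalculate each percentage among Islet1-positive, Prox1-negative cells, a reasonable working definition until about day 6. If she includes that day, or speeds development, she must also drop cells containing choline acetyltransferase or verify with Brn3a, because the earliest cholinergic amacrine cells fit the same definition.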